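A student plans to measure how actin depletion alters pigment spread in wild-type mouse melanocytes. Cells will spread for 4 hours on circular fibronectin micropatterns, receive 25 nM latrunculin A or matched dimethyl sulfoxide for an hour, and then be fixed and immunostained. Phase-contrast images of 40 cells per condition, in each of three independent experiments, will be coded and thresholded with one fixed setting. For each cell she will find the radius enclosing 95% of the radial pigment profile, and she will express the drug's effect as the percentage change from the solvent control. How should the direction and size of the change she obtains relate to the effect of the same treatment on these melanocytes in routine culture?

Let's start with what holds the pigment out. In wild-type melanocytes, Rab27a and melanophilin link melanosomes to myosin Va, which disperses them on dynamic actin, while microtubule transport tends to return them inward. Low-dose latrunculin weakens the actin side of that balance, so we expect pigment to gather toward the nucleus.

Could the circle create that response? It does rearrange adhesions and actin bundles, and it suppresses dendrites. But to reverse our answer, it would have to change which transport system disperses pigment, and reshaping the cell is unlikely to do that. The motors and adaptors are the same, microtubules still run outward from the centre, and four hours allows substantial spreading and redistribution. The solvent controls also share the geometry.

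We might also wonder whether latrunculin shrinks the whole cell, mimicking clustering. The edge would have to retreat about as far as the pigment does. At 25 nM, on a well-attached cell, that seems unlikely, and her images will show whether a clear rim of cytoplasm remains.

So we expect her radius to fall, matching the direction in routine culture, and the size to be a reasonable guide to the strength of clustering there. We shouldn't demand an identical percentage, because a 95% radius in a dendritic cell also reflects dendrite length, which is the variation the patterns remove. She can proceed as planned and report the percentage as measured on patterned cells.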